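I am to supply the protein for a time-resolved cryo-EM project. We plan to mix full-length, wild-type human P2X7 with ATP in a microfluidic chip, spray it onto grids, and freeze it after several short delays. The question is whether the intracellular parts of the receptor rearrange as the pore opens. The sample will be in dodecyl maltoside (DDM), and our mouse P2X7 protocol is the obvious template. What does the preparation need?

Above all, I need cytoplasmic density before any ATP arrives. The human receptor, unlike its mouse and rat counterparts, can give particles with and without that density when prepared with little cholesteryl hemisuccinate (CHS), even though the rest looks alike. If I simply copied the mouse protocol and saw such a pair of classes, I could mistake one for a gating intermediate.

Extracting in 40 mM DDM plus about 17 mM CHS Tris salt gives maps with the domain in both the apo closed and ATP-bound open states. Those are my two endpoints. The mouse recipe uses 8 mM, so I am roughly doubling it. The mechanism is unproven, and my plan needn't depend on one.

Those endpoint maps don't tell me how the protein will tolerate spraying. I'll send an ATP-free sample through the chip and classify it with a mask around the cytoplasmic region before interpreting any delay.

I'll extract one batch at about 17 mM CHS, leave the later mouse buffers alone, and use that batch for every time point.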